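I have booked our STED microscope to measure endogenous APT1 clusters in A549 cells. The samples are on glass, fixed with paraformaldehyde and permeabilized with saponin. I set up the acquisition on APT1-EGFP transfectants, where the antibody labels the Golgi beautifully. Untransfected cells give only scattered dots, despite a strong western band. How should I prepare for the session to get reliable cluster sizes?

The telling detail is that your antibody sees native amounts of APT1 after SDS treatment on a blot, but needs overexpression to stain cells. That suggests an obscured epitope. Your dots may be background, and finer resolution cannot recover protein that was never labeled. Set aside the Golgi reference as well, because EGFP appears responsible for that distribution.

Before the session, prepare coverslips using denaturing retrieval instead of saponin. Immerse fixed, quenched cells in Tris-EDTA (10 mM and 1 mM, pH 9.0) with 5% SDS. After 30 minutes, heat to 95°C for 5 minutes. Follow with cooling, at least three PBS rinses, an overnight block in 0.5% BSA, and antibody labeling. Look for signal primarily on TOM20-positive mitochondria.

Reports from other groups are inconsistent, so first compare retrieved and conventionally permeabilized samples by confocal, with a knockout for each. Take only a knockout-validated condition to STED. Examine mitochondrial morphology closely and interpret cluster sizes cautiously, since such harsh handling could alter fine structure or remove soluble protein.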